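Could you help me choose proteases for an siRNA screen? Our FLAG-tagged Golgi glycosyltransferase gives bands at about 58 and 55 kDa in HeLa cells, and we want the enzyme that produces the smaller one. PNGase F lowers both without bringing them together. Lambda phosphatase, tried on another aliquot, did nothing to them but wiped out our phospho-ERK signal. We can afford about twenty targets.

Hold the order until you have used both enzymes on one aliquot. Separate digests can leave a doublet that their combination collapses, so cleavage is not established. ERK shows that lambda was active, but your glycoprotein's phosphate could be inaccessible or its shift hidden.

Denature, quench SDS with NP-40, deglycosylate, then add lambda and manganese. Run this beside a matched sample given only PNGase F. One band carrying both signals points to phosphorylation and argues against the screen. If two remain after complete digestion, proteases become more reasonable candidates.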